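A microbiologist who deletes a receptor and sees the bacteria still swim away from acid will naturally assume that it has no part in sensing acid. Yet two receptors can each support the escape, which disappears only when both are deleted. Tested singly, either looks dispensable.

Membrane pumps called ABC transporters offer a similar surprise. They close around ATP and reopen after splitting it, so a mutation that prevents splitting ought to hold them shut. In some, it hardly lengthens closure, because the mutant opens by retracing the closing step. In both cases, the observer records that something happens without seeing by which path.

Consider a worked case from plant immunity.

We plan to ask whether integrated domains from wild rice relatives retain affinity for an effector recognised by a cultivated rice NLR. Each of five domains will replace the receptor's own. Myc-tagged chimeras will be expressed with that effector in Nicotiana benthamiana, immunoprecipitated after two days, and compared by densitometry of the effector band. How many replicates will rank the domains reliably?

A band, like escape or reopening, is an end result, and can outlast the loss of one path if another remains. The native domain corresponds to the deleted acid receptor, and the retained body of the NLR to its surviving partner. Domains with no affinity could therefore be ranked as binders, and replication would only make that error more precise. Unlike the second bacterial receptor, however, the other contact has no known location, so we measure its contribution instead of removing it.

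In some rice NLRs, the original effector co-immunoprecipitates through the rest of the receptor while neither detectably binding the purified replacement domain nor provoking a response. Before choosing a replicate number, run a pilot containing wild type, the chimeras and a receptor with no integrated domain. If the last retains the band, rank the purified domains by calorimetry. Decide which chimeras recognise the effector by scoring cell death with the helper NLR, including no-effector and no-helper controls.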